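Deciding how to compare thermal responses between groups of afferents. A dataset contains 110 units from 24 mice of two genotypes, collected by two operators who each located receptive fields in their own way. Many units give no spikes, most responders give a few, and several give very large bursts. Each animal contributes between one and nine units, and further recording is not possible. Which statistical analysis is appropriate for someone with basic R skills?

Use a negative binomial mixed model on the spike counts, with genotype and operator as fixed effects and mouse as a random effect. It accommodates zeros, large bursts and unequal numbers of units per animal.

First, tabulate mice and units by genotype and operator. Search methods can select different afferents, since probing, for example, misses mechanically insensitive thermoreceptors, while a cold search favors strong responders. If each operator recorded only one genotype, no analysis can separate the two effects. Otherwise, with one row per unit, run:

```r
library(glmmTMB)
library(DHARMa)
m <- glmmTMB(spikes ~ genotype + operator + (1 | mouse),
             family = nbinom2, data = d)
summary(m)
exp(confint(m, parm = "beta_"))
r <- simulateResiduals(m, plot = TRUE)
testZeroInflation(r)
```

Give each mouse a unique ID, keep the silent units, and count over the same stimulus window. Report the genotype effect as a ratio of mean counts with its 95% confidence interval. Add `ziformula = ~1` only if the check shows excess zeros, because the negative binomial already allows many.

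Then check that the effect points the same way for each operator, and refit leaving out one mouse at a time to see whether a single animal drives it. Keep the large bursts unless the traces show artifacts, as they may be a distinct fiber class. If they all came from one operator, suspect the search method.

If your real question is how many units respond, use the same predictors with a yes/no outcome and `family = binomial`. Leave any units found by a thermal search out of that estimate, since they were selected for responding, and drop the operator term if only one remains. Choose the primary outcome and response criterion before testing. If the models won't converge, calculate one mean per mouse and use a permutation test, shuffling genotype within operator, provided each mouse had one operator.

Plot every unit with mouse means overlaid, split by operator, and describe both search methods. With so few large responses, expect a wide interval, and don't read a nonsignificant result as equivalence.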